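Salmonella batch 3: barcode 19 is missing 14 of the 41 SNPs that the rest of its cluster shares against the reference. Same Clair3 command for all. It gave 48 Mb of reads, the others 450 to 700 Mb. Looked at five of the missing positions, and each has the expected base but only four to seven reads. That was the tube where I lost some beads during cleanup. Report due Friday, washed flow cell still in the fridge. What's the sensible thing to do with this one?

Resequence barcode 19 now. Its 48 Mb is only about 10× coverage, against 95 to 145× for the others, which fits the bead loss. All five sites you checked carry the expected base, so it very likely belongs in the cluster.

Run a flow cell check first, as a few hundred pores will do. Make a fresh library from the leftover DNA, at your kit's recommended input for a small number of samples. Use a barcode that hasn't been on that cell, because carryover from its cluster mates could supply the very SNPs you're looking for. Aim for at least 250 Mb, about 50×, and ideally 500 Mb to match the rest. That should take a few hours, or overnight on a tired cell. Use the same basecalling model and Clair3 command, and check for SNPs unique to this isolate too.

If the cell is spent, use a new one or join someone else's run. If neither is possible by Friday, inspect the other nine sites and set positions below 10× to N so that they aren't counted as reference. Leave it out of the core alignment, where its gaps would remove sites for everyone, and report it as "provisionally consistent with the cluster, low coverage, repeat pending", without a SNP distance.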